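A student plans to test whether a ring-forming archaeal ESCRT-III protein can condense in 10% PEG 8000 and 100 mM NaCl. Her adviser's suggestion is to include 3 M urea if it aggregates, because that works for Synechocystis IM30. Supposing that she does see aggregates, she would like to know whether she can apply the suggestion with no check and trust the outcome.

Question 1. What is the basis for the advice?

Answer. Crowder and salt turn assembled IM30 into irregular aggregates. With 3 M urea present, its barrels mostly fall apart, its helical core holds, and round droplets appear. A mutant unable to assemble gives droplets without urea. Aggregation alone is therefore poor grounds for ruling out an oligomer.

Question 2. Can she rely on the same dose unchecked?

Answer. No. It is the right first attempt, but it is unproven for her protein. Her rings might survive it, or their subunits might unfold, and either could produce a misleading negative. She should measure size by light scattering and folding by circular dichroism in 3 M urea, omitting PEG and salt.

Question 3. How should she then proceed?

Answer. If the rings dissociate and the core holds, she keeps 3 M. Otherwise she titrates for the lowest concentration that meets both requirements. She maintains that concentration in the final PEG and salt mixture, classifies the product microscopically after fifteen minutes, and cross-checks an assembly-defective mutant without urea. If both give droplets, she reports that the protein condenses when disassembled.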